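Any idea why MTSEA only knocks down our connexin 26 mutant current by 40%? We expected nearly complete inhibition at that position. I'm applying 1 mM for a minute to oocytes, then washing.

You may already have complete modification. The Cx26 pore is wide and MTSEA adds only a small group, so even six modified subunits can leave substantial current.

Apply a second dose, dissolved immediately before use, for three minutes with the channels open. Further inhibition that survives washing means the first reaction was incomplete, probably through hydrolysis or limited access. If nothing changes, try a bulkier reagent such as MTSEA-biotin. Strong block in untreated oocytes, prevented by MTSEA pretreatment, shows that MTSEA had already occupied the sites.

The remainder could also be leak or endogenous Cx38 current. Compare with water-injected oocytes, and use Cx38 antisense if needed. If background is small and inhibition plateaus, 40% is perfectly usable for measuring modification rates, provided wild type is unaffected.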